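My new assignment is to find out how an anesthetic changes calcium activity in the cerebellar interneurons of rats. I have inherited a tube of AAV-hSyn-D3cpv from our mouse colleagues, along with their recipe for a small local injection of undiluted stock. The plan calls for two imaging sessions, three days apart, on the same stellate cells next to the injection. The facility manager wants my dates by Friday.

Ordinarily I would wait three weeks for expression, but by then my cells could be dead. In mice, they are bright by days 3–4 and may last only until about day 6, or day 12 with mannitol beforehand. That evidence is slim and rats may differ, so I will take pilot stacks every two days from day 3. My deadline will be two to three days before any beading, swelling or cell loss. I will start at least three days before that deadline, with habituation finished before surgery. Provisionally, I am requesting days 5 and 8, with mannitol.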